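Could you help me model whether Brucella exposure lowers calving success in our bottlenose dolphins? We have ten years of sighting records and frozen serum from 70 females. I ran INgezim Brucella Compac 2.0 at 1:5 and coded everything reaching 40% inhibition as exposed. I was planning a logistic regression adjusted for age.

A regression fitted now would probably count unexposed females as exposed, blurring any effect on calving. At 1:5, expect roughly a quarter of truly negative dolphins to test positive.

First retest at 1:20, using 5 µL serum and 95 µL diluent, with the same cut-off. Support for this setting is thin, so run known-negative and culture-confirmed dolphin sera alongside at 1:5, 1:10, 1:20 and 1:40. Confirm that 1:20 clears the negatives while retaining the positives, which further dilution can lose. Then recode exposure and fit your age-adjusted model.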